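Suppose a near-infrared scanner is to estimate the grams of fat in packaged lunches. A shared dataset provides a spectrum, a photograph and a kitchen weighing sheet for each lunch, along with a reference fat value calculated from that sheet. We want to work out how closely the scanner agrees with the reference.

Reference fat is Σ(ingredient weight × fat fraction), so overstated weights pass into the total. If k of n references are too high by a large amount E, mean absolute error gains about kE/n and residual variance about kE²/n. Squaring lets rare errors dominate.

In the food-image benchmark Nutrition5k, under 1% of test dishes widen fat agreement limits up to tenfold. Your dataset may or may not contain such errors. Without seeing predictions, check extreme weights against photographs, correct gross errors and recompute totals. Then report the same predictions scored against both original and corrected references.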